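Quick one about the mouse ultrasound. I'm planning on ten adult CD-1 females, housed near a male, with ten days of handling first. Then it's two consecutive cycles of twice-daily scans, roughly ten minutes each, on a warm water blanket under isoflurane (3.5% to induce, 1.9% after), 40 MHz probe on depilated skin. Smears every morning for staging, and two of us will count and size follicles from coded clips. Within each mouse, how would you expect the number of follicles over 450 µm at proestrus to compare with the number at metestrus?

I start from the fact that follicle ultrasound was developed in women and large animals, where big, dark antra stand out from solid tissue. Do mouse follicles offer enough of that? At 40 MHz, resolution is roughly 40–90 µm, and a preovulatory follicle has an antrum several times wider, so it should be visible. Measuring only the cavity would undersize it and drop some below 450 µm, so I'd agree on the boundary beforehand.

Fresh corpora lutea at metestrus are similar in size and could be miscounted. They are generally more echogenic, though, and most would have to be mistaken for follicles to erase the difference. I'd expect only a few errors.

I also wonder whether repeated isoflurane could delay the LH surge and leave large follicles unovulated. That would have to happen in most cycles, which seems unlikely with ten-minute exposures in habituated mice, and the smears should reveal prolonged cycles.

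I'd therefore expect more follicles over 450 µm at proestrus than at metestrus within each mouse. As a rough estimate, there should be several per ovary at proestrus and none to two at metestrus, when that cohort has ovulated and its successors are still smaller.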